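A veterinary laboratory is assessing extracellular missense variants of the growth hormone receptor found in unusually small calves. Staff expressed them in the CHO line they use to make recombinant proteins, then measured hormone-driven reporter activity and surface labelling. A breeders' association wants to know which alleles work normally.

Confirm each passing allele in liver-derived cells, preferably bovine, and in an unrelated non-production line before clearing it.

1. Why are the CHO measurements insufficient? Production cells may fold an unstable receptor well enough that both signalling and labelling appear healthy, although it fails in other cells.

2. What earns a normal call? The allele must match benign controls in both new hosts, where a mild folding mutant, if available, should be impaired.

3. Is CHO certain to hide defects? No, the evidence is limited and comes from another receptor and line. Assay the hosts side by side under one protocol to find out.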